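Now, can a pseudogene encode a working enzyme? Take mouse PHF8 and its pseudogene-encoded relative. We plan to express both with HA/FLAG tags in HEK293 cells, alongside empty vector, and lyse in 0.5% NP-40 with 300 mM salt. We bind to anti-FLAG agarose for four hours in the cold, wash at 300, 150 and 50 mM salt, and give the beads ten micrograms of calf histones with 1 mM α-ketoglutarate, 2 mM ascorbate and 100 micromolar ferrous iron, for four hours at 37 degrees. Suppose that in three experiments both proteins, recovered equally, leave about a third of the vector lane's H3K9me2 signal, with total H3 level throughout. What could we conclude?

I start with what the blot measures, which is antibody binding to dimethylated lysine 9 on an intact H3 tail. Demethylation removes that signal, but so could tail clipping or damage during four hours with iron and ascorbate. The vector lane shares that chemistry and anything that sticks to the beads, so neither explains a drop relative to it. A protease brought down by the bait is conceivable, but clipping two-thirds of H3 should produce a faster band or reduce full-length H3, and I have level H3 throughout.

What would I see if the pseudogene protein were inactive? I would expect a lane like the vector's, unless it recruited a cellular demethylase. Ten micrograms of histones contains roughly 150 pmol of H3, so the loss probably represents tens of picomoles of methyl mark. That is reasonable for microgram amounts of overexpressed bait, even with the slow turnover typical of these enzymes. A minor passenger surviving 300 mM salt would need far more turnovers and would have to happen to match PHF8's effect. I cannot exclude that, but intrinsic activity in a close PHF8 relative is much simpler.

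I would conclude that the pseudogene encodes a protein that very likely demethylates H3K9me2 in vitro, as PHF8 does. An iron-binding-site mutant, recovered equally but leaving the signal intact, would make the attribution firm. I would not claim equal catalytic rates, since both reactions may have plateaued by four hours, and expression in HEK293 cells does not show that mice normally make the protein.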